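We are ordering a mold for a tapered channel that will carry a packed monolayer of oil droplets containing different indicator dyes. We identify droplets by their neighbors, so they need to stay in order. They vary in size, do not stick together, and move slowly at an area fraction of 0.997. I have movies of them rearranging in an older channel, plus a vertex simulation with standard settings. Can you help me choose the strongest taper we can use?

Calibrate the simulation's swap threshold before comparing tapers. Contacts can collapse with roughly one junction width still flat, so waiting for junctions to touch could approve a taper that scrambles your droplets. In your movies, measure junction center separation ℓ as rapid collapse begins, along with equatorial area fraction φ and number density ρ. In ℓ = α√((1−φ)/ρ), try α = 4.4 instead of the classical 2.0. This rests on one emulsion system, so adjust it to match your observed yield elongation and check against the images. Then screen tapers, provided ℓ√ρ stays below about 0.3.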